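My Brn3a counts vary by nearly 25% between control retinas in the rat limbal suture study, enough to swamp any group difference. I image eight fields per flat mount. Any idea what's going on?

My best bet is field placement. Rat ganglion cell density falls severalfold from the central retina to the edge and differs between quadrants, so eight small fields can easily produce that spread. Mark the superior pole at dissection and take at least twelve fields, three per quadrant, at about 1.5, 2.5 and 3.5 mm from the disc. Better still, tile the whole retina and count automatically, which suits Brn3a's nuclear label.

Next comes uneven staining or focus, which shows up as dim or blank patches. Standardise fixation, for example one hour in 4% paraformaldehyde, remove the vitreous thoroughly, stain groups together and take short z-stacks. Counting inconsistency is third, and needs masked images and fixed size and intensity rules.

To separate them, recount the same images blind, then image fresh, position-matched fields in your highest and lowest retinas. Disagreement on the recount points to counting, while a shrinking gap points to sampling. If the gap persists, co-stain with RBPMS, since plentiful RBPMS cells with weak Brn3a suggest a staining or expression problem, and you can count those instead.

If your controls are sham or fellow eyes, compare a few naive retinas too. If some shams really are low, check their pressures from week three onwards, since a suture that merely lies flat can cause delayed hypertension, and tie future shams with visible gaps above the conjunctiva. Natural differences between animals are best handled by analysing each operated eye against its fellow.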